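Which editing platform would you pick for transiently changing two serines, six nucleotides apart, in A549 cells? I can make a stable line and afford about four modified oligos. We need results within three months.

I'd pick SNAP-ADAR in a dox-inducible stable line, with one short guide per serine, provided both codons are AGU or AGC. Check that first, because A-to-I editing turns those into glycine but cannot recode the four UCN serine codons. Look at the preceding base too, since U or A edits well, C less so, and G poorly.

Use the hyperactive SNAP-ADAR1 E-to-Q variant, delivered by PiggyBac or lentivirus, and work with a selected pool to save time. Order two amino-linked oligos of about 22 nucleotides for benzylguanine coupling, each with a C opposite its target A. Use 2'-O-methyls except for a three-nucleotide gap at that site, and phosphorothioates at the ends. I'd also buy a published positive control, holding the fourth oligo for a redesign.

Validate each guide alone, then cotransfect them. They will overlap, but short guides seem to edit and leave, so they need not compete. Confirm that in your cells by pairing each with the control guide at the same total dose. If only the overlapping pair loses editing, spend the fourth oligo on a 25 to 30 nucleotide guide covering both sites.

Allow a month for the line and oligos, a month to optimize, and a month for experiments. Start with 24 hours of dox at 100 to 1,000 ng/mL, then transfect 1 to 20 pmol of total guide per 96-well with RNAiMAX, starting near 2 pmol each because they share one enzyme pool. Read RNA at 24 and 48 hours and protein at 48 to 96, using amplicon sequencing to count doubly edited molecules. Include enzyme-only cells, since the hyperactive variant has off-targets.

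If either codon is UCN, or you need alanine, a phosphomimetic or near-complete replacement, use an inducible, siRNA-resistant mutant cDNA and knock down the endogenous transcript. That is also the better route for a long-lived protein, and I'd clone it in parallel with a wild-type control as insurance.

Recruiting endogenous ADAR avoids overexpression, but usually takes more than four oligos to optimize. Cas13-ADAR is worth considering if coupling chemistry is an obstacle, as its encoded guides are cheap to screen, though editing is often lower.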